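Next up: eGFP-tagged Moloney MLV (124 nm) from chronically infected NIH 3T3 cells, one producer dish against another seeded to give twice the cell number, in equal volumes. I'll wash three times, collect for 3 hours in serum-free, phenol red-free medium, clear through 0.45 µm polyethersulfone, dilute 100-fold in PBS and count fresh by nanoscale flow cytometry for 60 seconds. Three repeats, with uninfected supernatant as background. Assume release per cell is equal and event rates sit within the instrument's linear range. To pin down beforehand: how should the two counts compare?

Let's put rough numbers through it. If a million cells each release 100 particles per hour into 3 mL, we collect about 10⁸ per mL, or 10⁶ after dilution. Sampling around 10 µL gives 10,000 events, so counting noise is about 1%. Three hours is too short to exhaust the medium, and loss of infectivity doesn't erase a fluorescent particle.

Could the filter distort the ratio? At 124 nm, our virions pass readily through 450 nm pores, and together they would cover only a few hundredths of a square centimetre, far too little to clog or saturate the membrane. Adsorption to low-binding polyethersulfone or the tubes should remove a similar fraction from both samples, preserving the ratio.

Could the denser dish recapture more virus? It would need to take back a sizeable share, but envelope protein in chronically infected cells already blocks the entry receptor, so we expect only a modest effect.

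We should therefore see about twice as many eGFP-positive particles from the denser dish, after subtracting the uninfected background from each. Uncorrected counts will give a ratio somewhat below two, depending on that background.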